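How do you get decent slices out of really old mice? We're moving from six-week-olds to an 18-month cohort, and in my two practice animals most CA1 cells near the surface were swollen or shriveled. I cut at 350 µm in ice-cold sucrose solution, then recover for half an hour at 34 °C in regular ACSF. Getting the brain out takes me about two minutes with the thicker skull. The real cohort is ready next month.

I'd add transcardial perfusion and switch to NMDG protective recovery. Old neurons tend to swell when moved straight into warm, sodium-rich ACSF, so your recovery step is the likeliest culprit.

Under deep anesthesia, perfuse with about 25 mL of chilled, carbogenated NMDG-HEPES solution, using the recipe from Ting and colleagues, at pH 7.3 to 7.4 and 300 to 310 mOsm, with fresh ascorbate and pyruvate. Cooling the brain first makes extraction time less critical, though fine rongeurs should get you nearer one minute.

Cut at 300 µm in the same solution, advancing slowly with a new blade and minimal vertical vibration. Recover in NMDG at 32 to 34 °C for 10 to 12 minutes, timing it carefully, then hold in room-temperature HEPES ACSF for an hour before recording.

Judge cells at least 50 µm down, since the surface looks poor even in usable old slices. If deeper cells are also bad, check osmolarity, oxygenation and whether perfusion cleared the blood. If they look healthy but seal poorly, try the gradual sodium spike-in version.

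Practice on two more old mice, comparing NMDG and your current recovery between hemispheres. If you study LTP, test that too, as sucrose perfusion may serve you better for field recordings. Whichever wins, use it for your young controls as well.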